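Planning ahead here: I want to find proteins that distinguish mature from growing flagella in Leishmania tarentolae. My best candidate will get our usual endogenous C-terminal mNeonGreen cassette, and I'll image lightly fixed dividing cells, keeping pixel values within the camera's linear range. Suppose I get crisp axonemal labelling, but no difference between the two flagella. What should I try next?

Best answer: Saturation can flatten a real difference, but you've excluded it by staying in the linear range.

Before changing candidates, notice that your negative result would come entirely from an engineered copy. A difference between old and young structures can depend on something delaying a component's entry. If the engineering lifts that delay, the difference vanishes while targeting survives.

Your cassette replaces the 3′ untranslated region (UTR), and the tag could interfere with protein contacts, so you might throw away the very protein you wanted. C-terminal tagging can erase old-flagellum enrichment in Trypanosoma brucei, possibly by one of those routes. In your species it's just a suspicion, particularly as one affected protein keeps its preference when tagged this way in L. mexicana.

Try the same gene again, with mNeonGreen on the N-terminus and the native 3′ UTR left in place. For both lines, compare new and old flagella by background-subtracted intensity per unit length, across a range of new flagellum lengths. If both give ratios near one, moving on is reasonable. If the old flagellum is brighter only with the N-terminal tag, keep the candidate and confirm it by antibody staining of untagged cells. The first line alone can't rule it out.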